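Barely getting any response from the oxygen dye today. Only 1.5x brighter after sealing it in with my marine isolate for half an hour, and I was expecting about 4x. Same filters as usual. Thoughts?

My best bet is that the sample hasn't gone anoxic. A dilute, starved or stationary culture can easily need more than half an hour, and a trapped bubble or permeable seal can keep resupplying it.

The quickest check is to take the cells out of the question. Image the dye in aerated medium, then in the same medium with about 10 mg/mL of fresh sodium sulfite, sealed and left until the signal plateaus. Keep the chamber depth and exposure identical, and image dye-free medium and cells as blanks.

If sulfite gives about 4x, the dye is fine. Try exponentially growing cells, concentrated five to ten times, with a carbon source they like and at their growth temperature. Use glass sealed with VALAP, since PDMS lets oxygen through and many plastics release it. Exclude every bubble, because air holds over thirty times as much oxygen as the same volume of seawater. Take a frame every two minutes with the shutter closed in between. A steady climb means slow respiration, while an early plateau with dimmer edges suggests a leak. In a dense suspension imaged from below, a rise and then a fall may mean that cells ran out of oxygen, stopped swimming and settled, shading the dye. Look for a layer on the bottom in bright-field, and if there is one, take your zero from sulfite.

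If sulfite also gives about 1.5x, or the cell blank is bright, suspect background from camera offset, room light or autofluorescence. A true change from 100 to 400 counts becomes exactly 1.5x with 500 counts underneath it. Subtract the matching blank, and if you are using marine broth, swap to artificial seawater with a defined carbon source, as peptone and yeast extract fluoresce.

If the corrected ratio is still low, compare fresh and old dye in both plain buffer and your medium. That separates a degraded stock from precipitation or binding in the medium. Also check that the 4x came from this dye in this form, since some dissolved ruthenium dyes only give 1.5 to 2x between air and zero. A reproducible 1.5x is still usable with same-day endpoints.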